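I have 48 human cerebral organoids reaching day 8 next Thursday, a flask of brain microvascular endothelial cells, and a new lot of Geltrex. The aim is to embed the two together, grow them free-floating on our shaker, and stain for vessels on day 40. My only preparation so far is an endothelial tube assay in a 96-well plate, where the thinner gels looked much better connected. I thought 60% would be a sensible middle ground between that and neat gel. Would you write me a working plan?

Make 80% your starting concentration. In the tube assay, cells have to build their network in the gel. Around an organoid, the gel only carries them for a while: it degrades, the tissue expands, and the cells arrive at the surface, connect and grow inward. A poor tube assay therefore does not rule out 80%. The plate also never tests handling. Although 60% gives more branching, those droplets break easily. Avoid going nearly neat, since vessels at 95% tend to be wide, sparse and discontinuous.

1. On Thursday, suspend the endothelial cells at 10 million per mL in cold endothelial medium.
2. On ice, combine 5 µL of suspension with 20 µL of Geltrex per organoid, giving 50,000 cells in 25 µL. Mix them in before the gel sets, because seeding on top gives less stable networks. Doses of 500,000 or more deposit in layers.
3. Embed each organoid on dimpled Parafilm and set for 30 minutes at 37°C. Rinse gently into anti-adherence-treated six-well plates.
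4. Keep them static for three days in one part endothelial medium to seven parts organoid expansion medium, with 50 ng/mL VEGF.
5. Change to the same mixture made with maturation medium and shake at about 85 rpm, adjusted for your shaker. Feed every three to four days until day 40.

The evidence for these thresholds comes from one laboratory, and your lot may differ. Put some organoids in 70% and 90% gel, holding cells at 2,000 per µL of final mixture and handling everything identically. Count intact droplets and follow their area. On day 40, measure CD31-positive coverage, junction density and free ends, and section for ingrowth. Move below 80% only if its networks are inadequate and the softer droplets survive. Staining will not establish perfusion or barrier tightness.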